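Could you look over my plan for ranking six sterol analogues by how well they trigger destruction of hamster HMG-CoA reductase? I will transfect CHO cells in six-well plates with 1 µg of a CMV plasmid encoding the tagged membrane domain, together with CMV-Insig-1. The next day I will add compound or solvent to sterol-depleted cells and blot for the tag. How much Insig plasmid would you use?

That microgram of CMV-driven reductase needs attention before the Insig dose does. Insig hands reductase to endogenous disposal machinery, and flooding that machinery could make an active sterol look inert however much Insig you supply.

1. Put the reductase under a weaker promoter. SFFV U3 is a candidate, but verify that it is weaker in CHO. Simply diluting the CMV plasmid can leave individual cells overloaded.
2. Test 50 to 500 ng, balanced with empty vector, using a sterol known to work.
3. Calculate (treated reductase / untreated reductase) / (treated control / untreated control), using an unrelated control protein with matching tag and vector.
4. Fix the reductase at the lowest measurable level, where further reductions no longer lower this value.
5. Now titrate Insig, choosing a dose that preserves the untreated signal.
6. Rank your analogues and confirm turnover by a chase.

The promoter advice comes from a different substrate in HeLa, and saturation is only the likely explanation. If your CMV construct responds equally well as expression falls, keep it.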